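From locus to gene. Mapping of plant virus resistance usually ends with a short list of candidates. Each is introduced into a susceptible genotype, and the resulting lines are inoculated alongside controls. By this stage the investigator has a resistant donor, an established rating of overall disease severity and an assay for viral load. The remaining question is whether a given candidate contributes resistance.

A single gene often supplies only part of a donor's protection. It may lower viral load by an order of magnitude and suppress one symptom, yet leave another nearly intact. An overall rating then reflects the surviving symptom, and demanding near-perfect health rejects a working gene.

The remedy is to give every prominent symptom its own score, from 1 (absent) to 5 (severe throughout), without taking totals or maxima. Assess roughly ten plants per line on several dates, blind and with same-line mocks for reference. Test each symptom against susceptible controls, ideally empty-vector lines, using Mann–Whitney tests with a multiplicity correction. Quantify virus in young tissue and divide control load by line load.

Resistance is demonstrated when independent lines repeatedly show less virus and relief of at least one symptom. Persistent symptoms mean that protection is incomplete, while relief without lower load points to tolerance.

How widely symptoms separate in this way is not established. Investigators should check which ones track load in their own material. Where all vary together, a combined rating remains serviceable.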